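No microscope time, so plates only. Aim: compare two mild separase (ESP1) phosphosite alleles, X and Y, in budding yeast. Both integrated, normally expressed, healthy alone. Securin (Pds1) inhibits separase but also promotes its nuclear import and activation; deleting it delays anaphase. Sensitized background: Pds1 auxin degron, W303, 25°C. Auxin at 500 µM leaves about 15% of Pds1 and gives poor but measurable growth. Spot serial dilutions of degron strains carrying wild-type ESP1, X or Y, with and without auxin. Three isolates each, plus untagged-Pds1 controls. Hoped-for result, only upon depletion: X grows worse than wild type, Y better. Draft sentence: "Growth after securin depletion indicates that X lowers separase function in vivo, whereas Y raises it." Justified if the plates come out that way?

The design deals with the ordinary artefacts. Three isolates guard against stray suppressors, untagged strains would expose allele-specific auxin sensitivity, and poor but measurable growth leaves room for changes in either direction. The hoped-for plates would therefore show that X and Y interact oppositely with securin depletion.

Converting that into separase function requires knowing why the depleted cells grow poorly. If too little active separase reaches the nucleus, a weaker allele should worsen growth and a stronger one should rescue it, as drafted. If separase is instead inadequately restrained, causing mistimed chromatid separation, the stronger allele should worsen growth and the weaker one should rescue it. The same plates would then mean the reverse.

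The anaphase delay after deletion favours the first reading, since it suggests that losing Pds1 leaves separase underactive. However, it describes timing in cells with no Pds1, whereas the plates measure growth and survival over many generations with 15%. That remainder might supply enough import and activation while failing to restrain separase when a cell needs to pause. Normal expression and healthy growth of the single mutants cannot distinguish these cases. The authors' direction is plausible, but the sentence depends on an unmeasured cause of sickness.

Plates can test this, because raising separase dosage should help cells that lack its activity and harm cells that cannot restrain it.

I would run the spotting with one addition: the wild-type ESP1 degron strain carrying an extra ESP1 copy under its own promoter, beside an empty-vector control, with and without auxin. If the extra copy improves growth upon depletion, the draft sentence is justified for this background. If it worsens growth, the assignments should probably be reversed, and if it does nothing, the authors should claim only that X enhances and Y suppresses the growth defect.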